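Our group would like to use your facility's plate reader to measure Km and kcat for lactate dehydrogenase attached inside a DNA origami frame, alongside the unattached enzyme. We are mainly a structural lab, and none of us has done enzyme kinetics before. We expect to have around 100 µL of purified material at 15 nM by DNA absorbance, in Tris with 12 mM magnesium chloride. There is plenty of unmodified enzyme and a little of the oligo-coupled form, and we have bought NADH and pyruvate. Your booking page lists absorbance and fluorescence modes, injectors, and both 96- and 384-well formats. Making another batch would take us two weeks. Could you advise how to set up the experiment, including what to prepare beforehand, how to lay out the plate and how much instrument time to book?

Book two sessions of about three hours, one to practise with unmodified enzyme and one for the real comparison. Follow NADH consumption at 340 nm and 25 °C. Your material should be ample, since LDH usually gives good rates near 0.1 nM, which takes under 1 µL of your stock per 100 µL well.

Use one buffer throughout, such as 50 mM Tris at pH 7.5 with 12 mM magnesium chloride and 0.1 mg/mL BSA to limit adsorption. Make NADH fresh, keep it dark and check its concentration using 6,220 per molar per centimetre. Bring low-binding tubes, a multichannel pipette and clear half-area 96-well plates.

In the first session, try 0.02 to 1 nM enzyme with 150 µM NADH and 1 mM pyruvate. Choose a concentration that loses about 0.01 absorbance units per minute, and confirm that doubling the enzyme doubles the rate. Read an NADH standard series at the same well volume to convert slopes into concentrations.

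For the comparison, run eight pyruvate concentrations down the rows, in twofold steps from 2 mM to about 16 µM. Give three columns each to framed, oligo-coupled, unmodified and no-enzyme samples. The oligo-coupled form matters because coupling alone can change activity. Check one framed well first, then start three columns at a time by adding pyruvate, reading every 10 to 15 seconds for five minutes. Skip the injectors, whose priming wastes reagent. The framed series should use about 20 µL, leaving enough to repeat.

Fit blank-subtracted initial slopes, ideally from the first 10% of substrate consumption, to the Michaelis-Menten equation, adding substrate inhibition if rates fall at high pyruvate. If the lowest concentrations are noisy, try NADH fluorescence with less NADH and enzyme.

Finally, kcat is Vmax divided by active site concentration, four per tetramer. DNA absorbance counts frames, so reserve 20 µL to measure occupancy by TEM or AFM and check for unattached enzyme.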